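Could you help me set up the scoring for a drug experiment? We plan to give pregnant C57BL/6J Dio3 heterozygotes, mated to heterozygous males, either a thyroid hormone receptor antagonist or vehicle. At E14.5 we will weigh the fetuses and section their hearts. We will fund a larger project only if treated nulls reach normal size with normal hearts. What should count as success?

Most people would first ask whether treated nulls match their wild-type littermates. On weight, a useless drug would pass that test. All three genotypes in this cross are about equally underweight at E14.5, and some wild types have heart or palate defects themselves.

Set the target with wild-type × wild-type pregnancies instead. Breed them during the same weeks, from your own colony, matching parental age and parity. Time the matings tightly and give these dams vehicle on the same schedule.

Keep their fetuses separate from intercross wild types, and keep all three intercross genotypes separate within each treatment. Score hearts blind in every group, and count each dam as one replicate.

Then make three comparisons. Treated versus vehicle nulls shows whether the drug helps. Treated nulls versus fetuses of wild-type parents shows how much abnormality remains. Comparisons within litters show what fetal genotype still contributes.

A hormonal cause for the shared weight deficit is unproven, so judge weight and hearts separately. Fund the larger project if both improve over vehicle and fall within margins, fixed beforehand, of the wild-type cross.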